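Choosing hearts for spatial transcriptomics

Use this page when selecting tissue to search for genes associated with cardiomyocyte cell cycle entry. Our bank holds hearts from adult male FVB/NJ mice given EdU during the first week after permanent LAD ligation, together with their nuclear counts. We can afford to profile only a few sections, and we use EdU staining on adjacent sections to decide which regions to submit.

1. Prepare new hearts, injecting 200 µg EdU intraperitoneally each day from day 12 through day 15. Cardiomyocyte DNA synthesis is highest around then. The banked hearts capture roughly a tenth as much or less, so their EdU-rich regions would mainly yield inflammatory and interstitial genes.
2. Harvest on day 17 for counting, and take hearts for profiling within days 12–15. EdU persists after replication, but the associated transcripts may not.
3. Verify the timing before paying for sequencing, because the evidence for it is sparse. Compare four-day windows spread over three weeks, with matching doses and harvest delays.
4. Rank regions by the percentage of Tnnt2 intronic probe-positive nuclei that contain EdU. This nuclear marker keeps interstitial neighbors out of the score.
5. Favor surviving muscle within the infarct, where about 2% label at best, against about 0.5% in the border.
6. Choose a platform that resolves single cells, since averaging over a region will swamp such rare nuclei. Describe candidate genes as linked to DNA synthesis, because EdU does not establish division.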